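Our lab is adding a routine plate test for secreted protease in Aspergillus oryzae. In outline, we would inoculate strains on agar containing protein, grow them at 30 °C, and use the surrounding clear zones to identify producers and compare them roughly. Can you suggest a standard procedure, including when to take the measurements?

A reasonable default is to measure after 3 days at 30 °C plus 7 days at 4 °C. In the incubator the mycelium covers its own clearing, so an immediate score can understate production or overlook it altogether.

Replace the sodium nitrate in Czapek-Dox agar with 1% skim milk. Faint activity can show on this medium yet be missed on casein or nitrate-supplemented milk. Apply 1,000 conidia per spot, mark the colony borders before chilling, and finish by recording both colony and clearing diameters. Interpret only large differences, and verify consequential negatives and differences in culture supernatants.

Whether this timing improves on earlier scoring or other hold lengths remains open. To see if your strains benefit, run replicates with a known producer and uninoculated plates, reading on days 2 and 3 and after the hold. Move to supernatant assays if growth continues in the cold or the known producer leaves no clearing. If any strain needs the cold to become readable, write one fixed hold into the procedure for all of them.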